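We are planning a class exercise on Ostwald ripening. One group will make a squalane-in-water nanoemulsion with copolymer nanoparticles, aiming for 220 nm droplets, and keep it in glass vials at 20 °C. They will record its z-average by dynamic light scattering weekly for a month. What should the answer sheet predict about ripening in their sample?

Using one average to follow many droplet sizes can mislead, because it may stand still as the distribution changes. With n-dodecane, similar emulsions can ripen and broaden for weeks with hardly any movement in the z-average, an effect that is still unexplained.

For ripening to be hidden, though, it must first occur, and that requires oil to dissolve in the water and travel between droplets. Your oil is squalane, which is so much less soluble that this transport is negligible over a month at room temperature.

Predict little ripening and an essentially constant z-average. Have the students take their weekly readings as planned, and explain the expected result by squalane's extremely low water solubility.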